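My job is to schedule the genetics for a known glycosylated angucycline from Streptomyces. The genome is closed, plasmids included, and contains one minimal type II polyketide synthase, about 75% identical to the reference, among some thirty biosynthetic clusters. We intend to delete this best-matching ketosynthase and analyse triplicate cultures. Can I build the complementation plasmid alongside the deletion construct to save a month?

I'd be committing two constructs on a middling match to conserved genes. Such matches probably reveal heritage more than product, so a top hit can distract from a lower-ranking cluster that carries the decorating genes and makes the whole compound. Labs report mixed results on that, so I should check whether it could apply here.

It requires a rival. An angucycline backbone needs a type II synthase, and this genome has just one, with no gaps to conceal another. There is no ranking to get wrong. I'll build both constructs together, then compare parent, mutant and complemented strain in triplicate as planned.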